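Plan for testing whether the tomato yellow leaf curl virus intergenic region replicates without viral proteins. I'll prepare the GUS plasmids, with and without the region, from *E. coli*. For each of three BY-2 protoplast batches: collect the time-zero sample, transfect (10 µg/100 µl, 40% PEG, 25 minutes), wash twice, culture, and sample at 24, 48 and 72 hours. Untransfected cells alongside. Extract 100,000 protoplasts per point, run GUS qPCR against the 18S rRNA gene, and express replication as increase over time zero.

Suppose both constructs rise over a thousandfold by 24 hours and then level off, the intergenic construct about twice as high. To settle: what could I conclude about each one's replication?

I couldn't conclude that either construct replicates, or that the intergenic region improves replication. Plasmid delivery alone would be expected to give this pattern.

The time-zero sample is collected before transfection, so it contains no GUS plasmid and gives only assay background. Every later sample has been exposed to 10 µg, which is roughly 10¹² copies for a plasmid of several kilobases. Could enough survive two washes to matter? Even 0.1% remaining inside or stuck to the protoplasts is about a billion copies, or around a thousand per cell if there are a million cells. GUS qPCR amplifies that input just as well as newly made DNA. Normalising to 18S only corrects for the amount of plant DNA, and the untransfected cells only show the background again.

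A thousandfold jump followed by a plateau therefore fits DNA being added and then persisting. The same jump in the construct without the region points the same way. The twofold gap is about one PCR cycle and could reflect plasmid quantification, preparation quality, uptake or stability. Some replication could be hidden under the input, so I couldn't rule it out either.

I'll move the baseline to after transfection and washing, and distinguish new DNA by its methylation. Plasmid from dam-positive *E. coli* is cut by DpnI, whereas copies replicated in plant cells lose that methylation and become resistant. I'll digest the extracts and use an amplicon spanning several GATC sites, with input plasmid spiked into untransfected extract to measure incomplete digestion. The intergenic construct supplied with viral Rep will be the positive control.

Evidence for replication without viral proteins would be DpnI-resistant DNA that accumulates over time, exceeding both the digestion background and the construct lacking the region, across the three batches.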